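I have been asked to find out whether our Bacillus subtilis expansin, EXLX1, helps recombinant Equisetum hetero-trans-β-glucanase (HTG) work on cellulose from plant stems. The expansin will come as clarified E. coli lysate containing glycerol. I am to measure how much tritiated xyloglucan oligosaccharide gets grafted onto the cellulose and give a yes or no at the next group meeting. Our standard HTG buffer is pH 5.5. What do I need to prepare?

I need a different buffer. At pH 5.5, HTG's optimum, expansin stimulates grafting little or not at all, so I could report a false no. Stimulation is strongest at 4.5, and I will adjust the succinate until a complete mock mixture reads that.

I also need empty-vector lysate with matching glycerol, or I might credit their effects to expansin. Every tube gets bovine serum albumin to control for general protein effects. I will run triplicates, subtract inactive-HTG blanks, and answer yes if expansin counts divided by control counts reproducibly exceed 1 at pH 4.5.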